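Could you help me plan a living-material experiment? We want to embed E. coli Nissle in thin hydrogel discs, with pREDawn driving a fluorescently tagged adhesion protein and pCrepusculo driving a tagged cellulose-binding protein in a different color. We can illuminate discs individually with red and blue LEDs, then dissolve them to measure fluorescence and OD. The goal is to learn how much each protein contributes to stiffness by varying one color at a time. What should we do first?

First reconsider the red circuit. In strain CmpX13, with YPet on pREDawn and DsRed on pCrepusculo, the blue circuit's reporter is lower per OD without red light than with it. Whether that extends to Nissle and your proteins isn't established, so check for it. If it does, red would change both proteins, and you could credit stiffness to the wrong one.

1. Move the adhesion protein to inverter-free pREDusk, which runs independently of pCrepusculo in the reporter system. Red will turn expression off. Confirm that roughly sevenfold lower maximal output is enough for your material.

2. Use moderate blue, because very strong blue may trigger either red circuit.

3. Expose discs to a grid of red and blue intensities, each running from zero to your working maximum. Start with 624 nm and 463 nm pulsed together, 20 seconds on and 180 seconds off.

4. Measure both tags per OD in every condition, subtracting background. Each should follow only its own color. This detects crosstalk but won't explain it.

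5. If you need pREDawn's output or red activation, run its grid in triplicate and keep it if it passes. About 8 µW/cm² of time-averaged red fully activates it in culture, so check that your discs also reach a plateau.

6. If red shifts the cellulose-binding protein, repeat separately with empty pREDawn-MCS and empty pREDusk-MCS. A shift that vanishes with both points to your expressed protein, so try lowering pREDawn's output and retest. A shift that remains only with empty pREDawn implicates the inverter, though not necessarily its cI repressor, and you should switch to pREDusk. If it remains with both, examine the light or the sensor they share.

Build the pREDusk version now, and begin the stiffness measurements once it passes the grid in your gel.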